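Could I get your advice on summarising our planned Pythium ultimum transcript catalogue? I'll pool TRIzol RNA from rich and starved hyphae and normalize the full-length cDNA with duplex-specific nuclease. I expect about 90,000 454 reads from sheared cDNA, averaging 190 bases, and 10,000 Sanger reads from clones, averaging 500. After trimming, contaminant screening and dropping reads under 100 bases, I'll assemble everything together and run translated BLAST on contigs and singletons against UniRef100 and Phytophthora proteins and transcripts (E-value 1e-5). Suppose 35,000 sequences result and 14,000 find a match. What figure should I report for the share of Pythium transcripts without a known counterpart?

The subtraction gives us 21,000 unmatched sequences, or 60%, but let's look at what each step does to a transcript. Shearing turns one message into several pieces, some entirely untranslated. Normalization spreads our reads across more genes, leaving fewer overlaps. We have about 22 million bases for perhaps 15 million bases of distinct transcript, so coverage is roughly 1.5-fold. Many of our 35,000 sequences will therefore be short, separate fragments of the same genes.

Now we ask what BLAST can do with them. A 190-base read encodes at most 63 amino acids, and a 100-base read only 33. That suffices for a well-conserved region, but divergent regions, untranslated ends and 454 frameshifts will often miss 1e-5. Phytophthora transcripts help only partly, because untranslated regions diverge quickly between genera. Since short fragments probably make up most of the catalogue, this could account for much of the 60%.

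We can size the effect by plotting match rate against length, and by cutting long, matched sequences into read-sized pieces and searching again. Every piece that then fails is a known false novelty.

We should report that 60% of assembled sequences had no match at this cutoff, and give no figure for transcripts from that count. The true share is probably much lower. For a better estimate, we can use long contigs and Sanger sequences with substantial open reading frames, collapsed by gene where possible, noting that this subset favours longer and better-expressed genes.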